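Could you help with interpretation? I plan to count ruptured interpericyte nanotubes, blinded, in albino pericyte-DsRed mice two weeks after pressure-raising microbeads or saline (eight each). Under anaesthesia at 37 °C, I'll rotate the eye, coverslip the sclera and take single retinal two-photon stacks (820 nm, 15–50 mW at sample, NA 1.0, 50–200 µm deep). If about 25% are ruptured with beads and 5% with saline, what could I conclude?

The obvious reading is that microbead-induced ocular hypertension damages interpericyte nanotubes, raising the ruptured fraction about fivefold, or 20 percentage points. Saline controls account for the injection, and blinding guards against scoring ambiguous processes differently between groups.

What could undo this is the measurement itself breaking these very fine structures, through either laser exposure or handling of the eye. To explain your result, it would have to break far more of them in bead-injected eyes, within the brief time needed to acquire a stack.

There is little reason to expect that here. The main heating hazard in near-infrared imaging through the back of the eye is absorption by melanin in the choroid and pigment epithelium, which albino mice lack. A power of 15–50 mW at 820 nm is within the usual range for in vivo imaging, scattering by the sclera reduces what reaches the focus, and a single stack exposes each nanotube only briefly. Both groups also undergo the same rotation and coverslipping. The saline value is informative, because handling, light, scoring errors and natural breaks together produce only about 5% in healthy retina. Pressure-exposed nanotubes would have to be dramatically more fragile for the same mild procedure to generate the extra 20 points, which would itself mean that they were damaged.

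For the analysis, calculate the ruptured fraction per mouse and compare eight with eight, or use a binomial model that accounts for clustering by animal. Report the pressures and the total number of nanotubes scored alongside it. A single time point won't tell you when the breaks occurred or whether they cause neuronal loss.

Provided the difference is consistent across mice, the straightforward reading holds: two weeks after microbead injection, ocular hypertension has substantially increased interpericyte nanotube rupture in the living retina.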